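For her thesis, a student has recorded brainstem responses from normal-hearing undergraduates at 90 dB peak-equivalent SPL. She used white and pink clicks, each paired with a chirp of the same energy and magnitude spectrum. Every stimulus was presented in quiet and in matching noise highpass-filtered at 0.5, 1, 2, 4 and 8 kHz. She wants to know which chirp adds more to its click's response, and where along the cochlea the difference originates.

Question 1. Can she predict the answer by sliding the click responses into alignment?

No. Sliding preserves each band's size, whereas a loud chirp diminishes the basal ones. The likely cause is that the base responds both to its own frequencies and to intense low ones, and the chirp makes these inputs arrive at different times.

Question 2. Which spectrum should come out ahead?

White should, even for wave V. Both spectra give the apex a similar percentage boost, but pink supplies more off-frequency drive and so sacrifices more at the base, perhaps a third in the highest band. Wave I depends heavily on the base and may gain nothing with pink.

Question 3. How can she test this, given that the supporting evidence is modest?

She should subtract consecutive masking conditions for every stimulus and align click with chirp in each band. Next she integrates absolute amplitude over roughly 2–5 ms for wave I and 5–9 ms for wave V. She then bootstraps 100 × (chirp − click)/click across listeners, looking for basal losses that explain the unmasked results.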